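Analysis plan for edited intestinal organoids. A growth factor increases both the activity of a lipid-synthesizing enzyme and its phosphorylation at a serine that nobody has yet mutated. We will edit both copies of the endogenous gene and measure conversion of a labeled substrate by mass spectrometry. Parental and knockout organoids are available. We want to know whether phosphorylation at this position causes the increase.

Make both alanine and glutamine knock-ins, and choose between them by resting activity before examining growth factor responses. Alanine alone is risky because, despite resembling serine, it can inactivate an enzyme and thereby imitate lost regulation. This reportedly happens at phospholipase D1 Ser-505, where glutamine preserves activity, although one site cannot predict ours.

At matched enzyme abundance, calculate (mutant − knockout)/(parental − knockout) in unstimulated organoids. Advance a substitution scoring near one within clone-to-clone variation, and reject any near zero. If neither preserves activity, these edits cannot isolate the role of phosphorylation.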